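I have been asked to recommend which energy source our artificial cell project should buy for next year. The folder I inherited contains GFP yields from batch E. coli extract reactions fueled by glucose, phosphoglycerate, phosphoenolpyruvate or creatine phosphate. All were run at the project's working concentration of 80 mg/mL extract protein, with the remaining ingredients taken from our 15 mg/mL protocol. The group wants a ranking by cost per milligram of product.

Most people would divide each recipe's price by its yield and pick the cheapest. I can't trust those denominators yet. The nucleoside triphosphates (NTPs) were set for dilute extract, and dense extract works best with more. These yields could be severalfold too low, and unevenly so, since each fuel has its own optimum.

So I need an NTP series for each fuel at 80 mg/mL. Taking 1× as 1 mM apiece of ATP and GTP with 0.67 mM apiece of CTP and UTP, I'll run 1×, 2× and 3×, continuing toward 6× if needed. I'll include 15 mg/mL controls, but I won't choose from them, because extra NTPs inhibit there. Then I'll rebalance magnesium and measure GFP bands against gel standards.

I expect doubling or tripling to win back much of any lost yield. That expectation has a thin evidence base, so I'll repeat the best conditions on other days. Only then will I calculate cost per milligram, with the additional nucleotides included in the price.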